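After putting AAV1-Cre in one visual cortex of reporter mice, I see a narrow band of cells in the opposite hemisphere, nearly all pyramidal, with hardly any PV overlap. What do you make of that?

My best bet is that these are mostly callosal projection neurons labeled retrogradely. AAV1 enters axon terminals as well as spreading anterogradely across synapses, and very little Cre is needed to switch on a reporter permanently.

The narrow band is what you'd expect, because visual callosal connections concentrate at the border between V1 and the lateral visual areas. However, both the projecting cells and the incoming axons sit there, so position can't tell you the direction. The PV result is more informative. Callosal axons drive PV interneurons well, so transsynaptic labeling should include some, whereas the cells sending those axons are almost all pyramidal.

You probably have some true recipients mixed in. PV cells make up only around 8% of cortical neurons, so a small sample could contain very few by chance. Count several hundred labeled cells and compare their PV fraction with that of all NeuN cells in the same layers. Check that the PV stain penetrates the full section, too, since poor penetration would give you falsely low overlap.

The quickest check uses tissue you already have. Look for labeled cell bodies in the ipsilateral superior colliculus, striatum and pontine nuclei, which receive visual cortical input without projecting directly back. Good labeling there shows that transsynaptic spread worked, although it doesn't establish the origin of your band. If they are empty, use undiluted virus at around 10^13 vg/mL and allow three to four weeks.

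In the next mice, coinject fluorescent CTB. Extensive overlap would show that the band largely projects to your injection site, though those cells could also receive input, and CTB will miss some. If you want callosal recipients specifically, AAV1-Cre can't isolate them in this reciprocal pathway. Express ChR2 on one side using a serotype with little retrograde spread, and record from opsin-negative cells opposite in TTX and 4-AP.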